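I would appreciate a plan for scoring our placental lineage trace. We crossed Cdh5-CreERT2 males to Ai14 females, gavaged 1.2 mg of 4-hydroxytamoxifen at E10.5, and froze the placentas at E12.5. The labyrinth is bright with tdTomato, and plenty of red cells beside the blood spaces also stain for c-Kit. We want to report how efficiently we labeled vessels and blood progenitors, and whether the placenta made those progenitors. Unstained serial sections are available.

The c-Kit-positive red cells beside blood spaces may well be sinusoidal trophoblast giant cells. They express c-Kit strongly, and this driver labels them, probably because trophoblast expresses Cdh5. Bringing Cre through the father offers no protection, since trophoblast belongs to the conceptus.

First, map what should be red. Starting from maternal blood, expect labeled giant cells, labeled syncytiotrophoblast I (SynT-I), unlabeled SynT-II, and mostly labeled fetal endothelium. Both circulations therefore have red borders. Invasive trophoblast around decidual vessels should be red too. This map applies to your E10.5 pulse. Dosing at E7.5 would miss most labyrinth endothelium and progenitors while marking most fetal macrophages and parietal giant cells.

Second, establish which spaces are fetal, because every count depends on it. Stain tdTomato together with MCT1 for SynT-I and MCT4 for SynT-II, and with Endomucin or CD34 on neighboring sections. Use a confocal microscope. Red signal on the maternal side of the MCT4 band should match MCT1 or cells with very large nuclei. If you omit MCT1, the unlabeled MCT4 layer will falsely reassure you.

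Third, accept a progenitor only if it has c-Kit, nuclear RUNX, and a position inside a fetal vessel. Decide this with the red channel hidden.

Fourth, calculate efficiency for each cell type as red, marker-positive cells divided by all marker-positive cells, substituting length or area for syncytia. Expect roughly 70% for progenitors.

Finally, leave their birthplace open. The same pulse labels aortic endothelium, so they could have arrived through the circulation. Hoxa13-Cre is a useful comparison because it marks allantoic derivatives, including virtually all placental endothelium, yet almost no placental progenitors.

These expectations rest on little evidence, and the completeness of trophoblast labeling is unknown, so confirm the pattern in several of your own placentas.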